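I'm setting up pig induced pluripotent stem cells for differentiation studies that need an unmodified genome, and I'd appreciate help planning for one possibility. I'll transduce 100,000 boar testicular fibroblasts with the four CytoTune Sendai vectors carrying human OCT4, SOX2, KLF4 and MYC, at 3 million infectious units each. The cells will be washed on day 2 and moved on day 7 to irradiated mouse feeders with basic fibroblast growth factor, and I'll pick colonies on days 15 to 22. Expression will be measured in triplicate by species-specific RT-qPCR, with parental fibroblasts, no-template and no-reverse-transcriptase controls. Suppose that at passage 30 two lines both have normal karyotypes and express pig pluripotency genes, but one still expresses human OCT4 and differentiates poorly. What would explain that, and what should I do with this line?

Sendai vectors replicate as RNA in the cytoplasm and are usually lost gradually as cells divide, although some clones retain them for many passages. Insertion into the pig genome would require accidental reverse transcription followed by integration, because the vector has no DNA stage or enzymes for either step. That is far too unlikely to be a practical concern here.

Your line has most likely retained the OCT4 vector. Continued OCT4 expression holds the cells in the pluripotency programme and interferes with differentiation, which is fully compatible with a normal karyotype and expression of pig pluripotency genes.

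Confirm this by RT-qPCR for the Sendai backbone and each transgene, and set the line aside. Since it is still positive at passage 30, routine passaging may not clear it. If you need it, isolate single-cell subclones, keep those that test negative over several passages, and recheck their karyotype, pluripotency and differentiation. Otherwise, proceed with the other line once it tests free of all four vectors and forms all three germ layers.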